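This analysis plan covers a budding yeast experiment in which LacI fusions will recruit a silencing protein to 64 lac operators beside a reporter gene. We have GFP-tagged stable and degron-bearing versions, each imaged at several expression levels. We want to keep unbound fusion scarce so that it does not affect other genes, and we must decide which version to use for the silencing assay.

The usual approach treats equal nuclear fluorescence as equal recruitment, overlooking that degradation can strip bound protein from operators. Its rate constant, kdeg, adds to the dissociation constant for rate, koff, raising apparent Kd by 1 + kdeg/koff. Unsaturated occupancy could fall more than tenfold. We will therefore limit free protein by expressing the stable fusion from a weak promoter, at the lowest level giving nearly maximal spots. Because the expected loss rests on one degron, and direct interference remains possible, we will compare both versions' spot intensities at matched background.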